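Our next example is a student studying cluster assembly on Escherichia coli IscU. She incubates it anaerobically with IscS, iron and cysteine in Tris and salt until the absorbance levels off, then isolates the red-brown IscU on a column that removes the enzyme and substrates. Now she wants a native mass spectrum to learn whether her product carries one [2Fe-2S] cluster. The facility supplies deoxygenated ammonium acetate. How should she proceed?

Ask yourselves what has to happen in that spray solution. If IscS had to build clusters there, we would have a problem, because ammonium acetate inhibits that reaction. For a live time course, we would choose 200 mM ammonium formate at pH 8.0 and measure its own partial inhibition optically against Tris and salt.

But her reaction finished in Tris, and the column took the enzyme away. There is no catalysis left to slow down. She is simply weighing a product, and ammonium acetate is the sensible, ordinary choice.

So she exchanges the protein into the facility's buffer, keeps oxygen out and sprays promptly with gentle source settings, since the cluster is fragile. She also measures cluster-free IscU and subtracts its mass. What should she look for? One [2Fe-2S] cluster adds roughly 174 to 176 daltons. Steps of 32 daltons suggest added sulfur and are no proof of a cluster. If the assignment is doubtful, she can make another sample with iron-57 and look for a shift of about two daltons, again spraying from acetate.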